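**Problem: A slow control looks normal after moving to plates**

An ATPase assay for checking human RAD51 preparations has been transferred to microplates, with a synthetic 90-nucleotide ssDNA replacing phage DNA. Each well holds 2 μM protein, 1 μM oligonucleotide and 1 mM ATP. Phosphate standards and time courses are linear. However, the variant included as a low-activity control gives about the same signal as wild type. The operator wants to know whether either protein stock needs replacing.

The DNA concentration is stated in molecules. A 90-mer at 1 μM supplies 90 μM nucleotides, or 45 per protomer, which is fifteen times what the protein can cover.

On long ssDNA, wild-type RAD51 is fastest near 3 nucleotides per protomer and becomes slower with a large surplus. A variant need not follow it down, so a gap approaching twofold can close even when both stocks are sound. Fresh protein would not fix that, and neither would more DNA. The reason for the decline is unknown, and the evidence comes from circular phage DNA. An oligonucleotide may have a different optimum or just a plateau, so check as follows.

1. Calculate the starting point as oligonucleotide concentration = 3 × protein concentration ÷ length. Here that is about 67 nM of the 90-mer.

2. Prepare a row for each protein with 0, 22, 44, 67, 89, 133, 222 and 667 nM oligonucleotide, spanning 0 to 30 nucleotides per protomer. Include the current 1 μM condition. Leave protein and ATP unchanged. Do not omit the low points, because rates can look flat at high ratios while lying below the maximum.

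3. Plot ATP hydrolyzed per protomer per minute, including the DNA-free wells. If wild type climbs above the control and then sinks toward it, the DNA excess explains the failure.

4. Locate the control's maximum. A smaller maximum at the same ratio fits reduced turnover. One lying farther along the DNA axis suggests weaker binding or assembly, which warrants remeasuring the protein concentration, testing binding directly and keeping the full curves in the report.

5. Adopt the shared optimum for routine plates, and find it again whenever the oligonucleotide or buffer changes.

If the proteins remain indistinguishable throughout the series, go on to examine the stocks for concentration errors, lost activity or a contaminating ATPase.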